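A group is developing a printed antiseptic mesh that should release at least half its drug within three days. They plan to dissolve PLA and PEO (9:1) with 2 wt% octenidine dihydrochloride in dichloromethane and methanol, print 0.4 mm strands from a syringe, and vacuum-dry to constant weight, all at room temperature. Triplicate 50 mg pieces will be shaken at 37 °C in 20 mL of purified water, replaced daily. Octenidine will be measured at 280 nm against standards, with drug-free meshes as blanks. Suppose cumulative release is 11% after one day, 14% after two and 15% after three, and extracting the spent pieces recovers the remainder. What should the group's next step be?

Each 50 mg piece holds about 1 mg of octenidine, so the three daily samples contained roughly 5.5, 1.5 and 0.5 micrograms per millilitre. Release is dying away far short of the target, and the question is whether the mesh or the test is responsible.

The medium could suppress release if it precipitated the drug, but purified water brings no buffer salts, and these concentrations are far below the dihydrochloride's solubility. Daily replacement maintains the gradient. Vessel walls can adsorb a cationic antiseptic, yet extraction finds the remainder in the pieces, which argues against both wall losses and degradation. Leached polymer could affect absorbance, but the blanks cover that. The last reading is small, although no plausible error there turns 15% into 50%.

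Processing involved no heat to damage the drug. Residual dichloromethane would soften PLA, so drying also hardens the matrix, but that is the state of the intended product. Methanol could carry drug outward as it evaporates, which might explain the initial burst. Acid end groups on PLA could bind some octenidine, though at ordinary molecular weights there should be too few to hold 85% of it.

That leaves the strands themselves. PLA is likely to remain glassy or nearly so at 37 °C and will barely degrade in three days. PEO is meant to open water channels, but it also mixes into PLA, and one part in ten probably cannot form a connected network. Drug near the surface would escape while the interior stayed sealed, which fits the curve.

The group should reformulate with more PEO, starting at 7:3, and repeat the same release test with drug loading and strand diameter unchanged. Because dissolving PEO also removes structural material, they should check that the soaked mesh still holds together. I am confident that the shortfall is real, and moderately confident that this first adjustment will reach half the dose within three days.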